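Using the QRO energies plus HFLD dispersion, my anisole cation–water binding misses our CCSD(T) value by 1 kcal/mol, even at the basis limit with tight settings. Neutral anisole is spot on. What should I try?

Try the UHF binding energy plus the same HFLD dispersion. Only the dispersion step needs QROs, and UHF tends to give a better reference energy for aromatic radical cations with water, possibly because it includes spin polarization. Neutral anisole has no QRO step, which fits what you see. The UHF energies should already be in your SCF outputs, so just keep the geometries and counterpoise treatment consistent.

If the gap persists, I would check two things:

- Compare ⟨S²⟩ and spin densities for the complex and bare cation. If the states differ, restart from matching orbitals. If either is strongly contaminated (roughly 0.2 or more above 0.75), compare ROHF with your UHF and QRO totals, and check the reference behind your CCSD(T) value too.
- Run DLPNO-CCSD(T) with local energy decomposition. Sizeable nondispersive correlation and triples terms that fail to cancel would mean you have reached HFLD's limit, and for a system this small I would then use coupled cluster for the binding energy.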